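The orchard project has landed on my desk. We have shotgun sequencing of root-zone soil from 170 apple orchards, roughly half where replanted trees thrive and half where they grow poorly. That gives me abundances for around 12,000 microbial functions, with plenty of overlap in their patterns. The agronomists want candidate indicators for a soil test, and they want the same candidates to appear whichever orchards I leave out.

Their requirement amounts to an intersection, so my biggest decision is how to rank. An unsteady score loses different functions in each split until none remain. SHAP risks that even with respectable accuracy, so averaged Gini is my default.

I'll set up ten train/test divisions, with 20 forests per training set, varying the seed and validation holdout. I'll sort the mean normalized importances downward, find where the curve sags farthest below its end-to-end line, and keep the functions ahead of that bend. Retraining on those for up to five passes gives me a median AUC and a ten-way overlap for each pass. I'll also list functions picked at least eight times and at least once.

If the soils prove easy to classify, the best-scoring pass may have dropped good indicators it didn't need. A tiny overlap should send me back to earlier passes.

Reports don't all favor Gini, and soil may behave differently, so I'll count SHAP's selections on these very divisions too. Only fresh orchards can confirm the indicators.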